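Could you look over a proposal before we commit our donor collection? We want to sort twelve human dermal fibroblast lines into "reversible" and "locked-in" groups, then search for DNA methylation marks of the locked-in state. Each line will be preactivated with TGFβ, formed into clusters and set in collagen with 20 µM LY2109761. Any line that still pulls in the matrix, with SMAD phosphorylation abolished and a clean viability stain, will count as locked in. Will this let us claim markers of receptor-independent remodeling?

No, because the sorting treatment can create the behavior you are sorting for. In preactivated human dermal fibroblast clusters, LY2109761 at 20 µM induces remodeling through MEK–ERK without any added TGFβ, whereas 2 µM suppresses TGFβ-induced remodeling. Both doses pass your SMAD and viability criteria. Receptor-dependent lines could thus land in your locked-in group, and the methylation analysis would inherit the error. The high dose might hit an unrelated protein or act through its known receptors independently of SMAD, but the plan is the same either way.

1. Before classifying any line, test it at 20, 6.7, 2.2 and 0.74 µM. Don't simply retreat to 10 µM, which is roughly where suppression starts to fail.

2. At every concentration, prepare gels with and without TGFβ. The drug-only gels at 20 µM matter most. Include vehicle with and without TGFβ, and bring all wells to the same DMSO content, no greater than 0.2%.

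3. Add the inhibitor, wait 90 minutes, and add TGFβ where required. Measure matrix remodeling at 72 hours, keeping your SMAD and viability assays as supporting checks.

4. Examine the doses one at a time. A line that is suppressed at a low dose and active at a high one is rebounding and should not be called locked in on that basis. Remodeling above vehicle in drug-only gels means that the inhibitor is stimulating it.

5. If a line is suppressed at no dose, confirm that SMAD is blocked and widen its series before assigning it.

6. Score the lines at a concentration that suppresses remodeling, which for these cells is about 2 µM. Compare with the vehicle groups to quantify how much activity remains.

Rewrite the classification around that remaining activity, and order the methylation profiling only if the lines still differ reproducibly at the suppressive dose.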